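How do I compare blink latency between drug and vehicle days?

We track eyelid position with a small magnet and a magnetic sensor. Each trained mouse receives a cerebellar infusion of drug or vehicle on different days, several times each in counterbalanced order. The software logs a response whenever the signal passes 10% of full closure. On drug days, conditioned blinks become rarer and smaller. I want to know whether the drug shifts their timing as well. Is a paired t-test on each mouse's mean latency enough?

Pairing handles differences between mice, but your two conditions contain different mixtures of events. The sensor picks up small, randomly timed lid movements just as a camera does, and some pass 10%. When the drug suppresses learned blinks, those movements become a larger share of the log.

The mean shifts by the random fraction times the gap between the random and true means. If a quarter of detections were random and averaged 200 ms later than true onsets, you would see a 50 ms delay with no change in learned timing. Peaks can shift too, and better onset detection won't help. The key is to include each trial's amplitude in the main model.

1. Extract onset, peak time and amplitude from no-puff trials with a quiet baseline and closure above 10%. Let the window extend beyond the expected puff, though longer windows catch more random events.

2. Draw amplitude against latency for drug and vehicle. Look for a cluster of big, well-timed blinks and a smear of little ones. Compare with the first training day, and run your software on stretches without stimuli to gauge false detections.

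3. Model onset and peak separately as `latency ~ drug + amplitude + factor(session) + (1|mouse) + (1|mouse:session)`. Since treatment varies within mice, add a random drug slope if the data support it. Don't center amplitude within condition or session, as that preserves the imbalance. Use a spline for a curved relationship, and verify that amplitudes overlap, because otherwise you are extrapolating.

4. Rerun without amplitude, and also with a threshold above the smear, picked blind to treatment. A shift that adjustment or the higher threshold erases may just reflect weakened responding. One that holds among big blinks of similar size points to timing.

5. Calculate the latency coefficient of variation (SD/mean) per mouse and condition at both thresholds. Correcting means leaves the added spread untouched.

6. Give frequency, amplitude and adjusted timing separately, with confidence intervals. Include unadjusted timing, since adjustment can absorb a real drug effect on both size and latency.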